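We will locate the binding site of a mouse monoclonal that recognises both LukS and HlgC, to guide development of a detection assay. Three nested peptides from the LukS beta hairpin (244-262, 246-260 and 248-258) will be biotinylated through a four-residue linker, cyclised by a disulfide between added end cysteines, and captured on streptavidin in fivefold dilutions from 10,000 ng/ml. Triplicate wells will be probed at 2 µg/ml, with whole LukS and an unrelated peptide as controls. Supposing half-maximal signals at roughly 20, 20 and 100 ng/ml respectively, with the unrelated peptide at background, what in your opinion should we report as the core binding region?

The detail that stands out is the disulfide, which holds each peptide in a ring that LukS itself does not contain. Could that constraint be creating the binding? It would have to turn a sequence the antibody does not normally recognise into a good ligand, and do so in three rings of different sizes. That is unlikely. These residues already form a hairpin in the protein, so joining their ends should encourage something like the native shape. The two larger rings also bind equally well despite closing at different positions, and the unrelated peptide at background argues against binding to streptavidin or the plate.

The series can therefore be read directly. Trimming 244-262 to 246-260 costs nothing detectable, so the outer two residues at each end are dispensable. Trimming to 248-258 preserves clear binding, but about five times as much peptide is needed. The essential contacts lie within those eleven residues, while 246-247 and 259-260 may add contacts or help present the hairpin. The differences in peptide mass are too small to alter that ranking, although the shift is only one dilution step and should be treated as an approximate comparison of ELISA potency.

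I would report LukS 248-258 as the core binding region, with 246-260 as the shortest tested peptide retaining full activity. For developing the detection assay, cyclic 246-260 is the sensible choice of peptide reagent.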